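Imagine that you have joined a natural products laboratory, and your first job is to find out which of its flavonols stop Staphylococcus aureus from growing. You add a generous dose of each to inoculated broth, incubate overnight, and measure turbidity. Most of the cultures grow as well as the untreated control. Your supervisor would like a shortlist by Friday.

Before you cross anything off, consider what you are assuming: if a large dose fails, a smaller one must fail too. Certain flavonols break that rule. They prevent growth at the minimum inhibitory concentration, or MIC, yet permit it at just double or quadruple that amount. We call this the Eagle effect. Your generous dose may have overshot, so you cannot even claim that the MIC lies above it.

Could you simply choose a smaller dose? No, because other flavonols need high concentrations, and some, such as myricetin, can kill there without regrowth.

Give every compound seven wells, at 8, 16, 32, 64, 128, 256 and 512 µg/mL. Skip none, because the effective range may be one well wide. Match the solvent throughout, subtract cell-free compound blanks, and judge each well separately. Roughly 50% inhibition anywhere earns a place on the shortlist.

The evidence for reversal is limited, and laboratories disagree about identical compounds. Check yours by repeating the series with hourly turbidity readings for 24 hours.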